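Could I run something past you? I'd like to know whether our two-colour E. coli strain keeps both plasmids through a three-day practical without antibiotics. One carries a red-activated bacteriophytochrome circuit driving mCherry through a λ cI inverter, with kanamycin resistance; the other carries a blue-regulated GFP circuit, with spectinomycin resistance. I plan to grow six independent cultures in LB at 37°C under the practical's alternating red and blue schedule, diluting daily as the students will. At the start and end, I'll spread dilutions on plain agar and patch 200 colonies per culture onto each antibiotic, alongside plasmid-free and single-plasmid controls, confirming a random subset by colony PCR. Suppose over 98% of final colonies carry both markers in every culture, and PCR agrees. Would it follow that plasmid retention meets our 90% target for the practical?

The quantity we want is the fraction of living cells that still carry both plasmids on day three, so let's take a cell from the flask to the scored patch.

In the culture, a cell that loses a plasmid may outgrow its neighbours, especially when illumination drives costly protein expression. That would worry us if the test used gentler conditions than the class, but the medium, temperature, light schedule and dilutions match. Any such advantage is already included in the result.

On plain agar, cells can form colonies whether or not they have kept the plasmids, so we are not selecting the losses out of the denominator. Plasmid carriers might plate slightly less efficiently, but that would understate retention. Further loss could occur as a colony grows, yet a mixed colony that grows on both antibiotics still points to a founder carrying both plasmids, which is exactly what we are counting. Two cells with complementary plasmids could found one colony, but that should be rare at dilutions giving separate colonies.

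Could a patch grow without its plasmid? Spontaneous spectinomycin resistance exists, and a heavy inoculum can resemble growth. The plasmid-free and single-plasmid controls check the selection, while PCR agreement argues against resistant mutants. Chromosomal integration could fool both checks, but is very unlikely to dominate six independent cultures in three days.

A retained plasmid could also acquire a broken circuit, and the red output depends on chromophore supply and the inverter working. Those issues affect colour, whereas your claim concerns carriage, which you are scoring independently of fluorescence. As for sampling, even 196 positives out of 200 gives a rough lower 95% confidence limit of 95%, comfortably above the target.

Yes, that result would support retention above 90% under the practical's conditions, and I would go ahead as planned. I am confident that the risk of these steps concealing enough plasmid loss to reverse the conclusion is small.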